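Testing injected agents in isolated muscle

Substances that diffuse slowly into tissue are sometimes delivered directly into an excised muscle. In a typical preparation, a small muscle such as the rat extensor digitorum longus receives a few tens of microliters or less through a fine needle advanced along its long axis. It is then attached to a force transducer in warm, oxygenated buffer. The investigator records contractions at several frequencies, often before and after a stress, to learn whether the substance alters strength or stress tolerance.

Delivery itself weakens the preparation. For a rat EDL given two longitudinal 30G passes, predict vehicle force as 0.7 times the uninjected maximum. An estimate based on needle area allows only a few percent and greatly understates the injury. Insertion accounts for the loss, while 20 µL of saline has no detectable further effect. To preserve force, therefore, try reducing the number or length of passes first.

Three comparisons separate the effects, provided that timing and needle paths are standardized. Needle-only against untreated isolates puncture, vehicle against needle-only isolates fluid, and agent against vehicle isolates the substance. Each should be made at 100–200 Hz, as responses at 60 Hz or below may appear normal. Vehicle values well beneath needle-only values call for a review of the solution and its volume.

Express post-stress force relative to each muscle's post-injection baseline, and give absolute specific force alongside it.

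The factor of 0.7 is only lightly supported and should yield to a local pilot measurement. It may not apply to larger muscles, different needles or paths, greater volumes, or injection in vivo followed by recovery.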